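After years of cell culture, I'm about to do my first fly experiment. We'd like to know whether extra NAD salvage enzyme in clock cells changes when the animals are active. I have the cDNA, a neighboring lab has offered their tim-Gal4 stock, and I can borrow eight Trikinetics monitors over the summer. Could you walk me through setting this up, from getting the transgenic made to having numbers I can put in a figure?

Start the transgenic now, because getting a usable stock takes about three months. Clone the cDNA into pUAST-attB, verify the sequence, and have an injection company integrate it at attP2 and balance the line. Get UAS-lacZ and UAS-luciferase at the same site too. With tim-Gal4, even an unrelated protein can shift day/night activity, which parental controls can't reveal. A catalytically dead version additionally tests whether catalysis matters, provided protein levels are comparable. Meanwhile, backcross tim-Gal4 to your neighbors' w1118 strain for five generations, and do the same for the UAS lines, since background strongly affects activity.

Set up the crosses at 25°C: driver to each UAS line, driver to w1118, and w1118 to each UAS line. That makes seven genotypes, or nine with the dead enzyme. Use about ten virgin females and five males per vial, and ask your neighbors to show you how to collect virgins and recognize balancers. Offspring emerge in about ten days. Collect males without balancers, and confirm overexpression by western blot or qPCR on heads.

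Load 32 males per genotype (28 to fit nine genotypes), aged three to five days, singly into 5 mm tubes with 5% sucrose and 2% agar. Seal the food end and plug the other with cotton. Spread each genotype across monitors so that a faulty unit can't mimic a phenotype. Record in one-minute bins at 25°C and about 60% humidity, for five days in a 12:12 light cycle and then seven to ten in constant darkness. Do a practice run first, with computer sleep and automatic updates turned off, and check the incubator for light leaks.

Discard the first day and any dead flies, then analyze the files in ShinyR-DAM or Rethomics. Plot average activity in 30-minute bins, with individual fly values for day counts (D), night counts (N), the index (D − N)/(D + N) and period in darkness. Analyze each lighting condition separately by ANOVA with Tukey's test, and call a shift specific only if your enzyme differs from both parental controls and both unrelated proteins. Repeat with fresh crosses, ideally for three runs in total.

If you see a specific effect, bear in mind that tim-Gal4 also drives in glia and peripheral tissues. Clk856-Gal4 will test clock neurons more specifically, and tub-Gal80ts lets you restrict expression to adults. If you see nothing, measure NAD before concluding that it doesn't matter.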